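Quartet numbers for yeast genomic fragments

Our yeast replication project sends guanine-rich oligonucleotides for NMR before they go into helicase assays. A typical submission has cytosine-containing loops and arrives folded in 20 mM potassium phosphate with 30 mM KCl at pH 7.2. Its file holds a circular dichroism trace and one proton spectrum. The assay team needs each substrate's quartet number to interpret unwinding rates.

1. Treat the existing count as provisional. Near neutrality, protonation exchange in a stacked cytosine pair can wipe out the adjacent quartet's iminos, so four quartets read as three.
2. Adjust the submitted sample to approximately pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, acquiring each spectrum at 25 °C. A cold run is no substitute, since loop exchange can persist in the cold.
3. Never reanneal along the way, because doing so redistributes conformers.
4. Compare resolved aromatic signals throughout. Steady conformer ratios and a persistent fingerprint justify applying an acidic count at assay pH, whereas a fresh peak set suggests another fold.
5. Integrate the fullest spectrum, probably one below pH 6. Alkaline points only corroborate, because solvent exchange also removes signals.
6. Report one conformer's Hoogsteen imino area divided by four times its mean single-proton area. Tallying peaks misses overlapping protons.
7. Verify each quartet through its cycle of H1–H8 NOEs. The proposed mechanism rests on little evidence, and our fragments may lose signals over another pH range or not at all.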